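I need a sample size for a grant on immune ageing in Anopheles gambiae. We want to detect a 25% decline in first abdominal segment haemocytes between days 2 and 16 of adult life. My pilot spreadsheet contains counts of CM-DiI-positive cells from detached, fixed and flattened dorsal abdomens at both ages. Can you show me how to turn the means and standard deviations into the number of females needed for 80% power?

Your pilot abdomens were detached right beside the flight muscles. Once torn, those fibres absorb CM-DiI and obscure haemocytes in segment one, so your means are probably low and your variances partly reflect dissection damage. Fixation is no guarantee against this, and a larger sample will not remove the bias.

Repeat the pilot on uncut females. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, allow 20 minutes at 27°C, and anaesthetise on ice. With the wings aside and the thorax uncompressed, count through the dorsal cuticle within fixed boundaries. Check visibility at both ages, because pigmentation and autofluorescence may differ.

Then calculate females per group as approximately n = 7.85 × (s₁² + s₂²)/d², where s₁ and s₂ are the new standard deviations and d is 0.25 times the new day 2 mean. This gives 80% power at a two-sided 5% level, assuming independent animals and roughly normal means. No established multiplier can rescue the old spreadsheet. Budget for intact imaging throughout the main experiment too.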